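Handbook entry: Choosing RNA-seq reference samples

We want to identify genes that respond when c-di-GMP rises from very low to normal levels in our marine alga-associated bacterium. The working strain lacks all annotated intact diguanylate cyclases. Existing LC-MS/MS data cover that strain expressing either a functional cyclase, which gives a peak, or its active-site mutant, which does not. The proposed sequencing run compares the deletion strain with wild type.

Sequencing straight away could compare two strains with similar c-di-GMP and wrongly label responsive genes as unresponsive. The mutant protein may have erased a near-wild-type pool that the deletion strain normally keeps.

1. Measure c-di-GMP in the deletion strain carrying empty vector, because this establishes its baseline. Include both add-backs and empty-vector wild type, with equal inducer, antibiotics and growth phase. Suppression has patchy support across labs, so it needs checking here.

2. Accept the strain as a low reference only if that baseline is well below wild type. Quote the limit for nondetects, which are only ceilings.

3. If the pool persists, examine pseudogenes, because a cyclase domain downstream of a premature stop can still function. Test candidates by expression, delete positives, and remeasure against the immediate parent.

4. Sequence all four groups. Comparing mutant with empty vector exposes the dead protein's own effects, which would otherwise be folded into the active-versus-mutant gene list.

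5. Verify with a riboswitch reporter around the RNA harvest time, since pools change with conditions.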